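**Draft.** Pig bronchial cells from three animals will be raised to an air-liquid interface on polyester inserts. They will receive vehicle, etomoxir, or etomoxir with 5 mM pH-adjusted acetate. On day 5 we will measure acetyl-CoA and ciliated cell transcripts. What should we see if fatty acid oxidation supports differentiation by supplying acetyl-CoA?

**Comments.** The restoring agent appears only alongside the inhibitor. Whenever treatments are paired like this, harm from one can pass for failure to reverse the other.

You might see acetyl-CoA recover without the transcripts, and wrongly dismiss your idea. This much acetate can itself halt mouse airway differentiation, conceivably through feedback on oxidation. Results vary among groups, so pig cells need their own check.

1. Add a sodium-matched, acetate-only arm, and read its transcripts before any metabolite work.
2. If they drop, seek a harmless dose and repeat the rescue there.
3. Independently inhibit citrate export (SLC25A1) or ATP citrate lyase to restrict cytosolic acetyl-CoA, which sometimes reduces ciliation.
4. Should cilia form normally, verify that histone acetylation fell, and try knockdown or BMS-303141 before accepting that result.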